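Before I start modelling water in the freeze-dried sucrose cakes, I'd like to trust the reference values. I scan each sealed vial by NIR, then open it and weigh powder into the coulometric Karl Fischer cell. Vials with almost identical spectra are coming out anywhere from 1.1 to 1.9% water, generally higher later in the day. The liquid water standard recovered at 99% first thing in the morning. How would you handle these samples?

I'd keep the vials sealed and extract the water through the stopper. Your likeliest problem is uptake from room air, because amorphous sucrose absorbs water within minutes, and changing humidity could explain the daily trend. On a 50 mg portion, your whole spread is only 0.4 mg of water. The liquid standard never tests that handling step.

Let each vial reach room temperature, scan it, then inject a weighed amount of dry methanol, typically 2 to 5 mL. Shake for 15 to 30 minutes, let it settle, and inject about 0.5 to 1 mL into the cell, back-weighing the syringe and aiming for at least a few hundred micrograms of water. Run three empty stoppered vials as blanks across the session, subtract the blank, and scale to the total solvent mass. Get the cake mass from the intact vial's weight minus the cleaned, dried vial and closure. Check once that longer extraction gives no more water. If it does, use 1:1 methanol and dry formamide to help dissolve the cake.

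The other candidate is the cell changing through the day, as repeated opening raises the drift and sugar accumulates. To tell them apart, run the standard late in the afternoon in the used reagent. Recovery of 97 to 103% with low, steady drift points to handling. Otherwise, replace the reagent, septum and desiccant. Either way, update the drift correction before each sample.

If the solvent blank is too large for your cakes, transfer powder in a dry glovebox instead. A KF oven that accepts your vials also works, but run a temperature ramp first, because decomposing sucrose produces water.

Before modelling, titrate three spectrally matched vials in the morning and three in the afternoon, looking for agreement within about 0.1 to 0.2 percentage points. Then run the calibration vials in random order, and leave out the existing values, since even the morning ones may be high.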